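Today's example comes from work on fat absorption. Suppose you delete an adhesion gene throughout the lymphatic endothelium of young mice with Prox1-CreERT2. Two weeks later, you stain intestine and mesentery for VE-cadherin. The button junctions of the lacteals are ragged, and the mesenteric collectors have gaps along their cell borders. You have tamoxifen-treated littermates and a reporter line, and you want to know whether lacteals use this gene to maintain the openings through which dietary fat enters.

It is tempting to say yes, but lacteals depend on the collectors they empty into. Severe collector damage can disorganize buttons within two weeks, without any added challenge, even in capillaries that keep the gene. Your result therefore cannot establish a local requirement.

First, map recombination with the reporter in this tissue at your induction age.

Second, ask of each segment whether it loses the gene and whether it drains into a damaged vessel. Take your baseline from matching segments in the treated littermates, since even spared capillaries in mutants may be abnormal.

Third, identify segments by blind ends, valves and network position. Markers alone can mislead, because mutant collectors can acquire LYVE1.

Fourth, judge each segment against its own normal pattern. Classify collector junctions as linear, thick or reticular, jagged, or discontinuous, and compare the fractions per mouse. Buttons are normally discontinuous, so measure their length, spacing and orientation against control ranges. Look for irregularity, and do not presume that they become orderly zippers.

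Fifth, and this decides your conclusion, delete the gene with a driver that damages collectors while sparing lacteals. If the buttons still deteriorate, collector damage could explain your original finding. A local role remains possible, but showing it takes capillary-restricted or sparse deletion with healthy collectors. If the buttons stay normal, the indirect route becomes less likely.

Sixth, check any indirect explanation. Confirm that the abnormal lacteals are unrecombined, that collector damage comes first, and that tracer drainage is impaired.

You need those checks because the evidence is thin. It rests on images of juvenile ear skin, with the affected fraction unknown, although lacteal damage has also been attributed to collector failure. Poor flow is a plausible but unmeasured cause, and mild collector defects may not give the same outcome or timing.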